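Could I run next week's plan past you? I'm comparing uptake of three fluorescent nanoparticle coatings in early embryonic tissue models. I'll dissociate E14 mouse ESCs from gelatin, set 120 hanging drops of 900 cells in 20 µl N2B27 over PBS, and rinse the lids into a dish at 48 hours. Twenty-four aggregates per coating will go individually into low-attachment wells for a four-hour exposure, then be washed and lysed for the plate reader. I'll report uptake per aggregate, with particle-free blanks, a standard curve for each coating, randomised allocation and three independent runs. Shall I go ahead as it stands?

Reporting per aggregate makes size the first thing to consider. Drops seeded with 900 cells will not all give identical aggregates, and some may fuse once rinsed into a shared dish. Random allocation shares that variation among the coatings, but a wide spread could still bury a real difference. How wide it is depends first on whether each drop makes one aggregate. Gravity brings the cells near one another, while merging also depends on adhesion and movement, which may change with the medium. Success with serum is therefore no guarantee for N2B27.

The outcome has to be taken from experimental results, as it can't be reasoned out. Serum-free N2B27 drops at your cell number tend to hold several aggregates of differing sizes by 48 hours, while round-bottomed wells usually yield one. That rests on little evidence, so the spread for your cells is uncertain, but your readings risk tracking size as much as coating.

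Please replace the drops with non-adherent, round-bottomed 96-well plates, which also avoids fusion in a shared dish. Photograph the wells at 48 hours to confirm single, similar aggregates, then carry on with the exposure as planned.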